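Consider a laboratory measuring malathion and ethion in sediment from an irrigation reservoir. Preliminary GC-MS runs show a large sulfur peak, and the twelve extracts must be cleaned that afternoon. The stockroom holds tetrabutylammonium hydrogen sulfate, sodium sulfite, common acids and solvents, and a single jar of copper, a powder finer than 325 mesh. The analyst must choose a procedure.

Most analysts would avoid the copper and use tetrabutylammonium sulfite, and here they would be right. Avoiding copper is needless when losses caused by powder are assumed to apply to acid-activated, thoroughly rinsed 10–40 mesh granules, which largely spare these pesticides in solvent. This jar, however, contains fine powder, the very form that the degradation warning concerns.

Proceed according to EPA Method 3660B. Shake the extract with the sulfite reagent and 2-propanol, keeping solid sodium sulfite in excess. Wash with water and collect the organic layer, carrying a spiked extract through as usual.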